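Spots of yeast on rich agar with 50 µg/mL calcofluor can look fully resistant even when the cells have recovered some of the wall chitin that makes the dye harmful. Buffered synthetic medium uncovers them, possibly by boosting chitin. Doubling the dye is less trustworthy, since it can also inhibit mutants with no extra chitin.

My other reading was on labelling scattered mouse neurons. A scarce driver vector triggers a second, fluorescent vector, but Purkinje cells probably need much more triggering than hippocampal cells. At the hippocampal dilution they can be infected and invisible. The mechanisms differ, but in each case a real capacity falls short of what the customary test detects.

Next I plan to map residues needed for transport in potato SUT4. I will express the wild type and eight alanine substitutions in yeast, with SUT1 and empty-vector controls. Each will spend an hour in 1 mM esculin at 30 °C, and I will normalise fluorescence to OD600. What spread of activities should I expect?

My conditions come from a protein that responds more readily than my subject, and below the detection limit all degrees of ability look alike. SUT1 stands where the hippocampus did, while low-affinity SUT4 is like the faintly restored yeast. I may get no spread whatever, and call harmless substitutions fatal to transport.

Even wild-type SUT4 can be indistinguishable from empty vector at 1 mM, probably because few binding sites are filled. Other groups' results are mixed, so I will check the wild type first. Increasing the dose is appropriate here, provided I guard against the sort of nonspecific signal that extra calcofluor brings. I will use 8 mM at pH 5 with matched empty vector. Sucrose at 20 mM should cut uptake by almost half, and glucose or sorbitol only slightly. Then I can compare mutants.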